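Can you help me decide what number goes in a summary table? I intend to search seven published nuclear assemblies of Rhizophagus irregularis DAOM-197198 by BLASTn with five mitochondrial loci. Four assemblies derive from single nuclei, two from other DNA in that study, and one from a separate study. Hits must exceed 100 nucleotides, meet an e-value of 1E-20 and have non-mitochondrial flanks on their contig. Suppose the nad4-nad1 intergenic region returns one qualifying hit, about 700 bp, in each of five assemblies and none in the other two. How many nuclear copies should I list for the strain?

I'll follow one stretch of DNA from the fungus to the table. All seven assemblies sample the same strain, so a single nuclear insertion can be recovered up to seven times. Five hits are repeated observations and should not be added together.

At extraction or nuclear isolation, mitochondrial DNA can travel along with the nuclear DNA. On its own it would assemble with mitochondrial flanks and fail the filter. It could pass if amplification or assembly falsely joined it to nuclear sequence, which would worry me for a lone hit. Here, though, a similar 700 bp piece appears in five assemblies, which must include at least two single nuclei and at least one of the other preparations. Chimeras arise at largely arbitrary positions, so repeatedly producing this same piece is much less likely than recovering a real insertion. Matching flanks and breakpoints in the hits would confirm that they are one locus.

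Next I ask where a real copy could be lost. Amplification from a single nucleus leaves gaps, and an assembler may break a contig at the insertion or merge its reads with the true mitochondrial sequence. The remaining piece would then lack the required flanks. Two misses among seven draft assemblies are unsurprising, and give little reason to think that some nuclei lack the copy.

Finally, near-identical copies could collapse into one, and short or highly diverged ones could escape the search. A 700 bp match is comfortably above the length cutoff, however, and no assembly shows a second hit, so I have no evidence for a higher count.

I would list one nuclear copy per haploid genome, with a footnote reading "approximately 700 bp; detected in five of seven assemblies under the stated search criteria".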